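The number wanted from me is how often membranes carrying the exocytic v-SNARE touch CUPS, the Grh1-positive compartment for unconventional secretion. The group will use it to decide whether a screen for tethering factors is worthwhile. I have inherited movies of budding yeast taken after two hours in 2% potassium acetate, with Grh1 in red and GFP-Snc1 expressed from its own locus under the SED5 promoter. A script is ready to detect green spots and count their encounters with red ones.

The green label is Snc1 at low expression in starved cells. That fusion goes diffuse in nearly the whole population, leaving the script almost nothing to detect. A contact rate near zero could cancel our screen even if the membranes meet regularly.

I need new movies using Snc2, which remains bright on the remodeled trans-Golgi network and also labels small structures. I will put a single GFP on its N-terminus, at its own locus under the same promoter, in the red Grh1 strain. In a companion strain I will check the identity of the large green foci against Drs2-3xmCherry. Drs2 is embedded in the membrane, whereas peripheral markers may fall off during starvation.

Since the paralog difference is known from just one background, I will first compare how many cells have green foci with each fusion. Then I will collect full-depth stacks every ten seconds and divide cells showing a contact by cells filmed, keeping movie length fixed. Contacts should be brief and appear in a small minority, perhaps a tenth, so a screen would need many cells per mutant.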